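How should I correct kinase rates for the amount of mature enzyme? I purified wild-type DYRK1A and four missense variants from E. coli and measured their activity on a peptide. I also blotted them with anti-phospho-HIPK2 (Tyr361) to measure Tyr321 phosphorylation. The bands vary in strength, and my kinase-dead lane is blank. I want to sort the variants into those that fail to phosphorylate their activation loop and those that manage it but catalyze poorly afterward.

Most people would first divide each rate by the phospho-band intensity. That assumes the band measures Tyr321, which your blank lane cannot establish, because dead kinase lacks autophosphorylation everywhere. In fact, this antibody also detects bacterially expressed DYRK1A-Y321F, probably through other phosphotyrosines. A variant could give a weak band despite normal Tyr321 phosphorylation, and you would put it in the wrong class. The evidence is qualitative, and the off-site share of the wild-type band is unknown, so check your own material.

1. Express Y321F alongside wild type, kinase-dead and your variants under identical conditions.
2. Probe matched blots with each candidate site antibody, a general phosphotyrosine antibody and an antibody for total recombinant protein. Choose candidates by their behavior here, whatever their labels or citations say.
3. At comparable loading, calculate (phospho-signal minus kinase-dead background) / total recombinant protein signal. Omit samples whose total signal is near background.
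4. Reject an antibody as a Tyr321 readout if it detects Y321F. Do not subtract that band from wild type to estimate occupancy, since the substitution can alter phosphorylation at the remaining sites.
5. If an antibody misses Y321F, confirm that the mutant still autophosphorylates elsewhere. Otherwise, the loss could just reflect inactivity.
6. If an antibody passes, use it to compare relative Tyr321 phosphorylation. If none does, identify the site by tandem mass spectrometry and quantify the phosphorylated and unphosphorylated peptides with suitable standards.
7. Compare those values with rates per total enzyme. Normal Tyr321 phosphorylation with a low rate points to a later defect. If both are low, either folding or catalysis could be responsible.

Your existing bands still show tyrosine autophosphorylation, so at least some protein in each positive sample folded into an active form. They cannot yet support your two classes.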